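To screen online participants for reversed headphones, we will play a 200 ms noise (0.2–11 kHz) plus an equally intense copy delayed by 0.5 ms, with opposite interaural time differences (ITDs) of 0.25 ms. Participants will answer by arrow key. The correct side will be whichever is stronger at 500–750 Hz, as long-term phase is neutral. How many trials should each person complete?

The trial count depends on an answer key drawn from one band and a time average. Such summaries can mislead when a cue reverses in other bands, or when some moments count more than others.

Here the chosen band favors the lag, but level differences alternate across frequency, and listeners mostly report the lead. Even the overlap favors it, probably because ITDs count most while each band's envelope rises. Extra trials would only reject correctly worn headphones more reliably. Repair the key first:

1. With delay D and ITD magnitude T, plot 2|cos(πf(D+T))| for the lead-side ear and 2|cos(πf(D−T))| for the other, across all frequencies f.
2. Key the lead where the stronger ear alternates, as here. Key the lag where one ear is never weaker, as when D equals T.
3. Pilot with correctly worn headphones, and set the trial count from the proportion of leading-side answers.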